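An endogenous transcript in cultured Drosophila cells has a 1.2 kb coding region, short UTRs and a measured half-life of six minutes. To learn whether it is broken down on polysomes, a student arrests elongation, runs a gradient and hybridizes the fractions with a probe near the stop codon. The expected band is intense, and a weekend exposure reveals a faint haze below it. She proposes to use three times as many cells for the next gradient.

Loading more material will strengthen the band and the haze together. Their ratio stays poor because the gene keeps replacing every full-length molecule that enters decay. The remedy is to interrupt that supply for about one half-life before immobilizing the ribosomes.

Sixteen minutes before harvest, she should add actinomycin D to 5 µg/mL. Six minutes later, without changing the medium, she should add emetine to 100 µg/mL. Since the intact fraction falls roughly as 2^(−t/half-life), the interval between drugs sacrifices about half, whereas several half-lives would leave little to detect.

The cells are then lysed in hypotonic buffer with 0.2% Triton X-100, and the cleared lysate is resolved on 15–40% sucrose. Polysomal fragments that retain the 3′ part of the coding region but fail to bind a 5′ probe support 5′ to 3′ decay behind ribosomes.

This timing has been explored for very few transcripts. She should compare it with a three-minute interval and with emetine alone, choosing whichever shows fragments best against the intact band. The enriched signal does not measure their abundance in untreated cells.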